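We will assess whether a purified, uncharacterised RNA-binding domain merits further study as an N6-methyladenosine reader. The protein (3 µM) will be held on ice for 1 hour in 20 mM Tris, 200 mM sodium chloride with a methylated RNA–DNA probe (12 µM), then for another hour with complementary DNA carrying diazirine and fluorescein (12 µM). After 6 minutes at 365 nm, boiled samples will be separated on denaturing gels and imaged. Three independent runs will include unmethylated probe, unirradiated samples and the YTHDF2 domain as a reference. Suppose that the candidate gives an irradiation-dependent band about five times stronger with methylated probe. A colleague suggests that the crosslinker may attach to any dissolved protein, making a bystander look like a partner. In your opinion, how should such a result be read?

The result should be read as good evidence that the domain prefers the methylated probe, and it merits further study as an m6A reader.

The colleague is right that a diazirine is chemically unselective. However, the carbene it produces lasts on the order of nanoseconds or less in water, so labelling strongly favours protein already held beside it. Some background can arise from chance encounters or from the longer-lived diazo intermediate, but at micromolar concentrations this should be modest.

More decisively, that background is shared by both reactions. The methylated and unmethylated samples contain the same protein, the same concentration of crosslinker and fluorescein, and receive the same irradiation. A bystander would be labelled about equally in each. One methyl group on the RNA gives no reason for random labelling to rise fivefold, and any common background would tend to pull the ratio towards one.

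The other controls support this reading. Dependence on irradiation, together with survival through boiling and a denaturing gel, identifies the band as a covalent photoproduct. Three independent runs test its reproducibility, and the YTHDF2 domain shows how an established reader behaves in the same assay. With purified protein, the interaction is most simply explained as direct.

The fivefold figure is a ratio of crosslinking yields, so the sensible next step is to measure affinities for both RNAs by fluorescence anisotropy or calorimetry.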